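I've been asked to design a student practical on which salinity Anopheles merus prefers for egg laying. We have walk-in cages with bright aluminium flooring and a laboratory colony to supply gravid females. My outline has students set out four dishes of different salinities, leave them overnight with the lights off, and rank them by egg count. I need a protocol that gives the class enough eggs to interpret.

A dish count includes only those eggs that end up in the dish. Laboratory An. gambiae in big aluminium-floored cages often leave eggs on the floor when the dish is unlit. Should merus do likewise, my students would be ranking salinities from just part of the laying.

So I'll rehearse first, cleaning the floor, running two dark nights and searching it each morning. If it is nearly bare, my outline stands.

Otherwise I'll try dim light on the dishes all night, starting with just enough to make them visible. If light does draw laying towards a dish, uneven lighting could pass for a salinity preference, so all four must be lit equally. I'll alternate lit and dark nights with the dishes in fixed positions, cleaning beforehand, and calculate dish eggs divided by dish plus floor eggs. The benefit could be large or slight.

If that fraction rises under the lamps, matched overnight lighting goes into the class protocol for every cage.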